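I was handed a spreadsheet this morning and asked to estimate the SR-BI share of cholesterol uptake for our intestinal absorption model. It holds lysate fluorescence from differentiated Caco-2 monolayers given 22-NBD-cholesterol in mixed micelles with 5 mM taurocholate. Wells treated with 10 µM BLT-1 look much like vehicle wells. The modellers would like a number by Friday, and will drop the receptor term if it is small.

I could calculate 1 − (treated/vehicle) and send them roughly zero. But would this probe have shown a contribution if there were one? Under these conditions, NBD is expected to stay at vehicle level even when BLT-1 removes over 60% of 21-methylpyrenyl-cholesterol uptake. More wells would only make a misleading number more precise. The receptor term stays until I have a suitable tracer.

First, I'll order the pyrene probe, with radiolabelled cholesterol as my fallback.

Next, I need to see that uptake depends on the micelles. I'll give each fluorescent probe at 5 µM for three hours in lipid mixtures with either 2 or 5 mm taurocholate, near and above the mixed micelle threshold. Pyrene should climb more than tenfold. If NBD barely rises, it is probably bypassing the carrier.

For the readout, I'll wash in buffer with 2 mM taurocholate, lyse in 0.5% SDS and prepare standards in lysate. Excitation/emission will be 330/400 nm for pyrene and 470/530 nm for NBD.

Then I'll pilot BLT-1 against both. If only pyrene falls, that supports specific inhibition. If both fall, I'll ask whether the drop persists without SR-BI. If neither does, I'll check the inhibitor's activity and receptor expression.

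Could NBD supply the model's passive term? I can't assume so, since passive entry is only an inference. Its uptake can decline with high-dose ezetimibe in Caco-2 cells and after SR-BI deletion in mouse macrophages. I would first need its response to carriers, ezetimibe and knockdown of SR-BI or NPC1L1 in our cultures.

Finally, I'll size the real run at about 16 × (SD/difference)² independent cultures per group, using the responsive tracer, and report the fraction as BLT-1-sensitive uptake. The evidence behind my expectations is narrow and other labs' findings are mixed, so the modellers will get a value checked in our own cells.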